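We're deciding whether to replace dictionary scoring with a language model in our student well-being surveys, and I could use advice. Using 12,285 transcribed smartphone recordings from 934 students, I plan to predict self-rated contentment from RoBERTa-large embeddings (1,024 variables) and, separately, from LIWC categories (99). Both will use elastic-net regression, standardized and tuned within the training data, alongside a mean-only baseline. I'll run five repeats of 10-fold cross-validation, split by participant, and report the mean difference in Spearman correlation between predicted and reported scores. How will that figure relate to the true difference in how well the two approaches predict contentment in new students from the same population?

It should be a close, approximately unbiased estimate of the true difference for new students from that population.

Splitting by participant prevents either model from benefiting from having seen the same person, and standardizing and tuning within the training data keeps the test scores honest. Each model trains on 90% of the students, so both may do slightly worse than a final model fitted to everyone, but much of that small loss cancels in the difference.

You might wonder whether RoBERTa wins merely by having ten times as many variables. That would matter if you scored fit on the training data. In held-out students, variables that fit only noise bring no expected gain and tend to hurt. If the extra dimensions carry useful information, that is a real advantage of the approach you would be adopting.

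Use the same folds for both models, and get an interval by bootstrapping participants, since the 50 fold results are not independent. You can then weigh the gain against computing cost and interpretability.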